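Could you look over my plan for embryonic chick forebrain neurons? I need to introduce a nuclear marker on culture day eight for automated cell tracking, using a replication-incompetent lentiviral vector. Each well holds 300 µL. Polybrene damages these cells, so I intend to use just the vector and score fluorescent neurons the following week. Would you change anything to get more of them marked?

I would include hyaluronidase. As neurons mature, their hyaluronan coat apparently screens out vector, leaving otherwise receptive cells unmarked. Reduce each well to 200 µL minus your vector volume, add 100 µL of freshly dissolved bovine testicular enzyme at 90 U/mL in warm medium, and follow with the vector. Allow two full days before any medium exchange. The resulting 30 U/mL should mark more neurons at no measurable cost in survival. This rests on sparse rat data, so first try a few chick wells with and without enzyme, counting marked and dead cells.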